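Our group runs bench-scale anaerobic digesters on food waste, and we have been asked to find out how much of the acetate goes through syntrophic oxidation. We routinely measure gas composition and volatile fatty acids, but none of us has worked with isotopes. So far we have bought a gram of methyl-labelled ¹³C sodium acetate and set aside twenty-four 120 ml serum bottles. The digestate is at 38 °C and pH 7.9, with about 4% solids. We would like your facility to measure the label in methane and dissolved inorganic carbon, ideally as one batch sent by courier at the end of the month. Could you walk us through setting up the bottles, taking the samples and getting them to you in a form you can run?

You have the right label. Acetoclastic methanogens send the methyl carbon to methane, whereas syntrophic oxidation sends it to CO₂, so labelled DIC is your signal.

1. Run an unlabelled trial first to see how quickly acetate disappears, and confirm vials and expected enrichment with us.
2. Put 40 ml of digestate, collected just before feeding, into each bottle. Flush with oxygen-free N₂/CO₂ (80:20), crimp with butyl stoppers, and settle overnight at 38 °C. Check that pH stays near 7.9.
3. Assign fifteen labelled bottles to five time points in triplicate, six to unlabelled controls, and three to autoclaved, labelled controls.
4. Dissolve 83 mg of label in 10 ml of anoxic water and inject 0.4 ml per bottle, giving about 1 mM. Give unlabelled controls ordinary acetate.
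5. Harvest at roughly 0, 2, 4, 8 and 24 hours, adjusted to your trial. Record pressure, gas composition, pH and acetate, and watch for pressure build-up in waiting bottles.
6. Take gas first, while the bottle is warm, transferring 1 ml into each of two helium-flushed 12 ml Exetainers.
7. Chill and centrifuge the liquid in full, capped tubes, then filter through 0.2 µm into small gastight vials without headspace and refrigerate. Don't rely on poison, which digestate binds, or add acid, which drives off CO₂.
8. Courier early in the week, with liquids cool but unfrozen and gases at ambient temperature. Declare the contents, pack unlabelled samples separately, and list expected concentrations, since your DIC will need a very small aliquot.

Ask for DIC concentration as well as isotope ratio. Multiply each pool by its excess ¹³C atom fraction, then divide the excess in DIC plus headspace CO₂ by that total plus the excess in methane. This estimates the oxidised fraction. Favour early points, because labelled CO₂ is gradually reduced to methane, and don't overinterpret a few percent, since acetoclastic methanogens oxidise a little methyl carbon themselves.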